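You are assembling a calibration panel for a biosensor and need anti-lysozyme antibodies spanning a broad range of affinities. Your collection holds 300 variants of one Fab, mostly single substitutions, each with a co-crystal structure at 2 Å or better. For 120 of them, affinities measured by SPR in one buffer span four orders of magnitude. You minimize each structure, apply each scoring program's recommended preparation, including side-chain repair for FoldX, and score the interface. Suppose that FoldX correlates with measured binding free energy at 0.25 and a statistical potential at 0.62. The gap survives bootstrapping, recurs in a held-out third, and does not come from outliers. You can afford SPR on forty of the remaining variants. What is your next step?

The aim is a panel with well-spread, measured affinities, and 120 variants already cover four orders of magnitude. Scoring only has to help spend forty more SPR measurements sensibly. No predicted value will become a calibration value.

The statistical potential's advantage survives resampling, appears in held-out variants and is not driven by outliers, so chance is an unconvincing explanation. One SPR buffer removes an obvious source of inconsistency, and structures at 2 Å or better make poor coordinates unlikely to dominate.

The amount of minimization deserves a thought. With none, small clashes can swamp a steep energy function such as FoldX. With a great deal, the structures can drift and lose the subtle differences between single substitutions. Side-chain repair could likewise move well-determined residues, while a smoother potential would care less. FoldX might therefore improve with different preparation. However, each program received its recommended treatment, and the remaining variants will pass through the same pipeline. Explaining the gap would matter for a comparison of methods, but it is unlikely to change this selection much.

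A correlation of 0.62 accounts for a little under forty percent of the variance. That is too weak to order close neighbours but useful for enriching strong, middling and weak binders. Picking only the extremes would risk affinities beyond the instrument's range, while picking at random would probably return many near the parent. Forty is enough to spread across the range and tolerate individual misses. The unmeasured variants share the same Fab and antigen, so I expect the relationship to carry over reasonably well.

I would score the remaining 180 with the statistical potential, keeping the preparation unchanged, and choose forty across the predicted range, favouring the ends and any gaps among the existing affinities. I would run them in the same SPR buffer, with one previously measured variant as a reference, then build the panel from all the measured values. I am fairly confident this will give good coverage, though less sure it will extend the present range.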